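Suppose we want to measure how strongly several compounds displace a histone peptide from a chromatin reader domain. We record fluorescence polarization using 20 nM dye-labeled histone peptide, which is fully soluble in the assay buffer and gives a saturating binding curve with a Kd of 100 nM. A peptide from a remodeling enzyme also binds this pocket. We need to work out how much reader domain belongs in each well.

Signal depends on the bound fraction f. Mass action gives free protein as Kd × f/(1 − f), and bound protein adds f × L, where L is total tracer. Thus total protein is P = Kd × f/(1 − f) + f × L.

A large Kd, or insolubility after labeling, would justify labeling a tighter partner instead. This labeled histone peptide is soluble and tight, so we keep it. Half binding requires 100 + 10 = 110 nM protein. We use unlabeled histone peptide as the control and fit the compounds' competition curves as usual.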